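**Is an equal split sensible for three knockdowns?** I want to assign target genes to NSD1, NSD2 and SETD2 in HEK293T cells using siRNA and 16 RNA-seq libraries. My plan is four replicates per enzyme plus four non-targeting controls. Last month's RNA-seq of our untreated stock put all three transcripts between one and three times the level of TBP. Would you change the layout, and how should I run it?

**Best answer:** Keep the equal split. It goes wrong when a line lacks one of the enzymes, leaving that arm to collect off-target effects and noise. NSD1 in HepG2 is such a case, with mRNA at about 1% of TBP or less even though phenotypes have been published there. Your three transcripts are at or above TBP in your own stock, so each has earned its arm.

1. Choose two independent siRNAs per enzyme. Use one for sequencing and reserve the other for validation.
2. Run a small pilot to find the lowest effective dose and a suitable harvest time. Histone marks can lag behind transcript loss, so sample more than one day.
3. Set up four independent transfections, each containing the control and all three knockdowns. Match cell density and total siRNA, and collect RNA and protein from parallel wells.
4. Confirm that each target has fallen by RT-qPCR and western blot. Blot H3K36me2 for the NSD arms and H3K36me3 for SETD2, normalising to total H3.
5. Check RNA quality and prepare all 16 libraries together. If you need several batches, put every condition in each.
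6. Analyse raw counts with DESeq2 or edgeR, including transfection day and condition in the model. Compare each knockdown with the control at a false discovery rate chosen in advance, and report effect sizes too.
7. Test the genes behind your main conclusions with the reserved siRNA or an siRNA-resistant rescue construct.

If NSD1 protein falls substantially while bulk H3K36me2 barely moves, compensation by another enzyme is a reasonable hypothesis in your cells. A later double knockdown with NSD2 would test it. Describe your lists as genes that depend on each enzyme in HEK293T, since expression changes alone do not separate direct from indirect regulation.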